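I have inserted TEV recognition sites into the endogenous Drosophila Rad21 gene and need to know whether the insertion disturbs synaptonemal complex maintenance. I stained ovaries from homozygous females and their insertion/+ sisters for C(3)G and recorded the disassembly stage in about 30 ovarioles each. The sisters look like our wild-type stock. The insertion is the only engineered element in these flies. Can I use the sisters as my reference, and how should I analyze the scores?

These scores arise because an ovariole holds egg chambers in developmental order, so you can read off where C(3)G leaves the chromosomes. If the insertion impairs maintenance, that transition should move to younger chambers.

Heterozygous sisters can mislead when a protease or degrader destroys their engineered subunits after assembly. The structure may then weaken despite a wild-type allele, making them a partial-loss group. Your flies carry no TEV protease, however. The sites remain uncut in both genotypes, so go ahead with the sibling comparison.

Blind the images and confirm normal assembly in the germarium. Stage chambers by their size in equatorial sections, and record when C(3)G becomes nucleoplasmic with only dots left on chromatin. Those dots are allowed because centromeric patches persist. Compare the genotypes with a Mann-Whitney test, and report the size of any shift.

If you later introduce the protease, use protease-free flies of matching genotype as controls. Findings on induced heterozygotes differ among labs, so check their behavior directly at that point.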